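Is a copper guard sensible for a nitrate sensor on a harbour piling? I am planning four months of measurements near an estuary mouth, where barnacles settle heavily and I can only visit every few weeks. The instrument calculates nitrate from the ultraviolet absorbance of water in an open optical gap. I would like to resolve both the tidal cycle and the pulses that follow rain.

Yes, the guard is a reasonable choice for your instrument.

Copper causes trouble when it sits upstream of Griess chemistry. Those analysers pump in a sample, reduce its nitrate to nitrite, and make a dye by way of a diazonium intermediate. Drawing estuarine water through a copper filter makes them under-read, sometimes by most of the signal, although the trace still looks tidal. For one of those, I would recommend a plastic intake.

Your sensor measures the ultraviolet light that nitrate itself absorbs. It adds no reagents and has no reduction step or colour reaction, so there is no assay chemistry for copper to disrupt. Giving up the guard would only cost you protection against fouling.

Set it up in the normal way. Keep the optical gap unobstructed, check the blank in pure water, and apply the manufacturer's temperature and salinity compensation. On each visit, clean the windows and collect your usual validation sample. Fit the copper guard and go ahead with the deployment.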